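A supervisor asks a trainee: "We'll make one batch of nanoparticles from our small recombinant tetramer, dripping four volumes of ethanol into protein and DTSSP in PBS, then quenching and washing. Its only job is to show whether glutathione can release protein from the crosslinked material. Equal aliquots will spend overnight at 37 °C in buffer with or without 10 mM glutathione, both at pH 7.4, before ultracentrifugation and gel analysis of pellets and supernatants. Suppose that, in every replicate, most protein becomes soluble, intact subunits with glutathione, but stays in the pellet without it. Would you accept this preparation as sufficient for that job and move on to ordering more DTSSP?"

I need this batch to answer only one question, so I should look for ways the stated result could appear without glutathione releasing anything. Four volumes of ethanol gives about 80% solvent, which can precipitate protein whether or not DTSSP has reacted. A loose precipitate might then redissolve overnight at 37 °C. But it would do that in plain buffer too, and my control stays in the pellet. The same comparison disposes of leftover free protein and spontaneous breakdown as explanations.

Glutathione is acidic enough at 10 mM to shift a weak buffer, which could change solubility, but both arms are at pH 7.4. Proteolysis could also move material into the supernatant, but it would give fragments, and I recover mostly intact subunits. Reducing sample buffer would cleave DTSSP on its own, yet the pellets and supernatants are separated before they meet it, so it cannot create the difference between them. Nor does seeing subunits mean the tetramer has been damaged, since a denaturing gel would dissociate it anyway.

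Could some of the material be held together by disulfides between the protein's own cysteines? That is possible if it has any, and it would matter if I were claiming that every cleaved bond belonged to DTSSP. My claim is only that glutathione releases protein from this crosslinked preparation, which would remain true. Similarly, ethanol exposure and modified lysines might impair activity, and one batch tells me nothing about reproducibility of particle size, but neither is part of this job.

That leaves a large, repeatable shift from pellet to supernatant that depends on glutathione, just as I would expect from a linker with a disulfide in its spacer. I see very little risk that this result is misleading on the question asked. I would accept the preparation and order more DTSSP.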